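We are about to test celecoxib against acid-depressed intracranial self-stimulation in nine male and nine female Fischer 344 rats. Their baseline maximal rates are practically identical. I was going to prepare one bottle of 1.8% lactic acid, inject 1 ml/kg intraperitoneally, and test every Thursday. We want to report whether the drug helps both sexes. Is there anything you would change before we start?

Set the concentration within each sex. Despite matching baselines, 1.8% may barely lower male maximal rates, making celecoxib look better in males. Pilot ascending concentrations until both sexes show similar, partial reductions, probably near 1.8% in females and 5.4% in males. Do not give females 5.4%, which can nearly halt responding and leave it depressed a fortnight later. Test on Thursdays only if each rat has regained its original baseline, and report the sexes separately with their concentrations. Evidence is slim and inconsistent across laboratories, so let your pilot check these figures.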